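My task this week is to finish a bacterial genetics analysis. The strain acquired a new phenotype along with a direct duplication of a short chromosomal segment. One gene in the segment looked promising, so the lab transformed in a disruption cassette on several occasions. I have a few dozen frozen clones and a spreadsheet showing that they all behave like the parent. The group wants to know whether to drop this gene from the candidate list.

Two copies with the same sequence can yield knockouts at wildly different rates. My spreadsheet could therefore describe one mutant measured dozens of times, with the important copy intact throughout. There is little evidence on how common this is, but I can check our clones.

Each needs two PCRs sharing a primer beyond the insertion point. The partner for the first copy sits outside the repeated segment, and the partner for the second straddles the junction. Product sizes will locate the cassette and help confirm that the duplication survived.

With both classes in hand, I could simply compare phenotypes. With only one, I can call only that copy dispensable. The other's share of recoverable clones would have a 95% upper bound of 1 − 0.05^(1/n), counting only independent clones, and could be zero.

In that event, I will attempt position-specific targeting, check whether transcript greatly exceeds the expected doubling, and compare junction and native-promoter reporters against a promoterless control. Expression can implicate the untouched copy, though only disruption can prove it necessary. The gene stays on our list for now.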